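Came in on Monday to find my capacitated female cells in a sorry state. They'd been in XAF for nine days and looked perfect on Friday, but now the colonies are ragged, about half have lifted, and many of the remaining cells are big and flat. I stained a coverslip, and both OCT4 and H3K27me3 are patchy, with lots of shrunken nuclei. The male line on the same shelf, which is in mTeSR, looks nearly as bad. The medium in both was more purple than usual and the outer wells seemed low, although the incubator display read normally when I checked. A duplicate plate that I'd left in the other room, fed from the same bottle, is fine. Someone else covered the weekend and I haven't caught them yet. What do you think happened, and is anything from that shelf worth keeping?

The incubator most likely lost CO2 and humidity, probably from a door left ajar, then recovered. Purple medium means alkalinity, low wells mean evaporation, and your healthy duplicate clears the medium. Check the log, water pan and gas supply, measure CO2 independently, and ask whether the plates were left out.

- Continue with the duplicate where it is, and freeze some at the next split. If you need an inactive X, switch to E8 then and track XIST, since inactivation may erode faster in XAF.
- Discard the damaged female cells, since stress may select abnormal survivors. Patchy H3K27me3 in dying cells says little about X inactivation.
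- Rethaw the male line. If it's irreplaceable, feed it in a reliable incubator, pick healthy colonies with 10 µM Y-27632, and karyotype after recovery.

Before trusting that incubator again, check that a dish of medium holds its color and volume overnight.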